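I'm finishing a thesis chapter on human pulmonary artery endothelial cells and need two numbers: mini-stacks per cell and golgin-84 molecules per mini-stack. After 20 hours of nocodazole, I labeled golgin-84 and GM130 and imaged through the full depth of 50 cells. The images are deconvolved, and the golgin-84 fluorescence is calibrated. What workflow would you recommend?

A dispersed Golgi object can be either one mini-stack or two joined together, and in endothelial cells the split may be roughly even. Treating them all as singles would then miss a third of your mini-stacks and put golgin-84 per stack about 1.5-fold too high.

Length lets you estimate which is which, since one unit spans about 0.6 μm. Threshold GM130 without watershedding, measure each long axis L, and calculate n = max(1, round(L/0.6 μm)). Look closely at V-shaped objects, which may be angled pairs, and at any with n over two.

Your first number is the cell's Σ n. Your second is the background-subtracted golgin-84 molecule total in those objects divided by Σ n.

Not every lab finds the same degree of pairing, so the chapter should include your own evidence. Give the dimer percentage, show whether dimers have twice the signal of monomers, and validate the pairs and unit length by electron microscopy on a subset. Show also how both numbers respond to shifting the unit length and threshold.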